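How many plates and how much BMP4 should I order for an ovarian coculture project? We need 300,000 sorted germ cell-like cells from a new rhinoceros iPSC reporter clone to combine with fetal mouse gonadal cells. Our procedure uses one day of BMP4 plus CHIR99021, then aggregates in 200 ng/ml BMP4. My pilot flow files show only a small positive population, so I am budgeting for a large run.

Before ordering, test aggregates without BMP4. After BMP4 and CHIR99021 preinduction, more BMP4 suppresses induction in some lines, so you may be scaling up your worst condition. Keep preinduction intact and compare 0, 25, 100 and 200 ng/ml with equal replication. Gate on undifferentiated and reporter-free cells, never on the zero-dose aggregates, which may be your richest source. Evidence is limited, so repeat the comparison and verify germline markers. At the best dose, aggregates needed = 300,000 ÷ (positive fraction × live cells per aggregate), plus an allowance for sorting losses.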